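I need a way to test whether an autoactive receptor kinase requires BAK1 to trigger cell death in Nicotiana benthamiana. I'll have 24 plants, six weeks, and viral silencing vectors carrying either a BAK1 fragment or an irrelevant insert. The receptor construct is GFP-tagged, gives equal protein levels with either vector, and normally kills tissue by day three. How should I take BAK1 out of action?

Viral infection could alter defences, but the irrelevant insert lets me infect both groups alike.

Silencing would remove the entire protein, and I might blame one lost function for another's effects. Stripping lipids from brain tissue also swells it, probably exaggerating their contribution to MRI contrast. With SOBIR1, BAK1 knockdown depletes the receptor, although disabling its own kinase does the opposite, hence the need for dominant negatives and phosphorylation per unit of receptor.

That ambiguity requires receptor levels to fall, and mine are equal with either vector. Less death couldn't be put down to less receptor. Ordinary silencing will do, so I'll give twelve plants each vector, infiltrate three weeks later, and score cell death.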